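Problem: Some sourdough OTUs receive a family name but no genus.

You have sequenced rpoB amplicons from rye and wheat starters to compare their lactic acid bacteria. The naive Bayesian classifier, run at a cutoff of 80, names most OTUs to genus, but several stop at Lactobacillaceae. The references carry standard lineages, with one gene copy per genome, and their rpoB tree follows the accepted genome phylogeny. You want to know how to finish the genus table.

Keep the standard lineages and check reference coverage. The likely explanations are a missing close relative, outdated genus names, or a fragment too short to separate neighboring genera.

A different kind of failure affects genes whose history conflicts with their hosts' taxonomy, such as nrfA. Near-identical references belong to unrelated organisms, votes disperse across phyla, and assignments often end at Bacteria. Adding the gene clade as a prefix to every rank addresses that conflict. Your rpoB tree follows the genome phylogeny, so relabeling would offer little.

Take these ordinary steps instead:

1. Search the unresolved representatives against a current sequence database, and inspect them for chimeras or truncation.
2. Add any missing type-strain sequences, and make sure genus names are current and consistent.
3. Retrain and classify again. Test on held-out references before lowering the cutoff, because accepting weaker bootstrap support admits more errors.
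4. Report the remaining OTUs as unclassified Lactobacillaceae, and include them in the totals when comparing rye with wheat.

A family name is a valid answer when the fragment supports nothing deeper.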